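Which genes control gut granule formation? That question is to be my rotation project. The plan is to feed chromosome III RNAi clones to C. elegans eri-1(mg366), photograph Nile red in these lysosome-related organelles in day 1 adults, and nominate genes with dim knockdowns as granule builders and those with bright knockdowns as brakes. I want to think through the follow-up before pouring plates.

The risky step is naming builders and brakes from eri-1 alone. Plenty of hits will just fade in N2, but this assay also produces outright flips. Knocking down elt-2 roughly triples the N2 signal while lowering it in eri-1.

I'll put all hits through four biological replicates in N2, then graph N2 against eri-1 as log fold changes from their respective vector controls. The repeats must be tight enough to distinguish fading from flipping. Apparent flips go into one experiment containing both strains at matched stages, with common bacterial cultures, empty vector and pgp-2 RNAi as my low-signal control. I'll look closely for arrested worms and damaged guts.

Why would a clone flip at all? The cause is unknown. Perhaps eri-1 allows deeper depletion, or silencing in resistant cells such as neurons. Its own physiology or variation between runs could also be responsible.

I can proceed without that answer. Flips that disappear in the joint experiment get shelved. For those that hold in healthy worms, I'll record both directions and let a mutant or rescue choose between builder and brake.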